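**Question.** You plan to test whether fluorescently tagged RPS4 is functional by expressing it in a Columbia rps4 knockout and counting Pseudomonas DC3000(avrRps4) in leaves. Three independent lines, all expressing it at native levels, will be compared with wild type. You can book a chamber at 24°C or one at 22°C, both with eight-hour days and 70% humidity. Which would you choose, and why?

**Model answer.** Overexpression could produce misleading resistance, but these lines have native levels. The more important feature is that success is judged by an end product whose origin goes unobserved. If another process can supply that product, a broken component passes the test. Bacteria engineered to insert phosphoserine at a stop codon illustrate this: without the termination factor RF1, they can give good protein yields by inserting ordinary amino acids instead.

Here resistance is the yield, and the plant's other defence genes are the alternative supplier. Their work could be credited to an inactive fusion.

The choice rests on a particular fact about Columbia. Its rps4 knockout can be as resistant as wild type at 22°C, partly through the accession-specific gene SNC1, yet fully susceptible at 24°C, where wild type still resists.

I would therefore grow and infect at 24°C, logging temperature beside the leaves. I would add the untransformed knockout and give every genotype empty-vector bacteria too, calculating protection as the mean log count with empty vector minus that with effector. Since reports from other laboratories are mixed, I would accept rescue only if the untransformed knockout loses protection in my chamber. If it doesn't, I would retest slightly warmer.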